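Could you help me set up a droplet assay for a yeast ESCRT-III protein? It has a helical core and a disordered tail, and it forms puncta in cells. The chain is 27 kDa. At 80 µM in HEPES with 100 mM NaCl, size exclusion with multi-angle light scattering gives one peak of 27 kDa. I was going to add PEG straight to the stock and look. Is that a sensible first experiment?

Yes, go ahead. Direct addition can mislead when a protein purifies as stable rings or filaments, which may clump unless first dissociated with urea. Your measured mass equals one chain, so there is nothing to take apart, and urea would only weaken condensation.

Mix the stock with an equal volume of 20% PEG 8000 in the same buffer and salt. Read turbidity at 350 nm after five minutes, and image after fifteen beside a control without PEG. Let the microscope decide whether you have round droplets or irregular aggregates.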